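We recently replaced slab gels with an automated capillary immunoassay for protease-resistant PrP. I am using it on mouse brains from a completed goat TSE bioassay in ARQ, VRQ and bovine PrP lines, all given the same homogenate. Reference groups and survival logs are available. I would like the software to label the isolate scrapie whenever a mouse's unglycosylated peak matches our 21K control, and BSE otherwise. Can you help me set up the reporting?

Have the software label individual brains, and identify the isolate by adding a comparison of transmission between hosts. Better sizing cannot remove variation that arises in the mouse. Reference goat BSE itself yields 21K in some recipients, scrapie can yield 19K, and lines sharing a PrP sequence can differ.

1. Count 19K-type, 21K-type and mixed traces against references from the same line. Confirm these assignments by conventional blot, since capillary sizes may differ.
2. Calculate each line's efficiency as fraction positive × survival score, disregarding negatives lost before day 100. The score is 1.00 when positives average under 200 days, stepping to 0.83, 0.67, 0.50, 0.33 and 0.17 at 200, 300, 400, 500 and 600 days.
3. Mark the isolate BSE-like when both ARQ and bovine efficiencies exceed VRQ.
4. Look for BSE's diglycosylated dominance in bovine PrP brains.

Ruling out BSE requires scrapie-like transmission and scrapie-like protein patterns. Disagreement or uniformly weak transmission leaves the answer open. Validation is limited, so test these rules on your reference groups first.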